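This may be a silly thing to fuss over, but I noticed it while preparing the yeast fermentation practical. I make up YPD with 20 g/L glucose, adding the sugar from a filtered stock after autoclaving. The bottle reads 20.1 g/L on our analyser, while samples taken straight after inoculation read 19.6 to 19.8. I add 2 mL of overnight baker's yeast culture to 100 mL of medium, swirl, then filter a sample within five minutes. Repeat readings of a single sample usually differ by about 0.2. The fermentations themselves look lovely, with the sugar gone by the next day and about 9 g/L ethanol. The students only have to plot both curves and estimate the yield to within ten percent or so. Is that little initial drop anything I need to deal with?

No, that drop is just what dilution by the inoculum should give. Your overnight culture will have essentially no glucose left, so adding 2 mL to 100 mL takes 20.1 g/L down to 19.7 g/L, right in the middle of your readings. The spread around that matches your analyser's repeatability.

Have the students use the sample taken after inoculation as time zero for both glucose and ethanol, which also allows for the little ethanol carried over with the yeast. They should get about 0.45 g of ethanol per gram of glucose, against a theoretical maximum of 0.51. That is a healthy fermentation, and you can run the practical as it is.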